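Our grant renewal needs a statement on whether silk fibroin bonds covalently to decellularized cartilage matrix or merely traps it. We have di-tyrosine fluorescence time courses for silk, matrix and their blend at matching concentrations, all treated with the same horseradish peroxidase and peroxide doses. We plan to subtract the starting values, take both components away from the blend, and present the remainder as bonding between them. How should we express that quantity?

Start with what a matrix well contains. Its signal is F(t) = F(0) + C(t) − L(t), where C is crosslink fluorescence and L is lost background. Enzyme and peroxide together can drive this loss for about ten minutes, and extra peroxide increases it. Subtracting F(0) leaves C − L, and a peroxide-free control cannot supply L. A matrix curve that reads too low inflates your remainder.

At tmin, the minimum of the averaged matrix trace, gain begins to outweigh loss. Therefore use E(t) = F(t) − F(tmin) from then on, and report D = F(0) − F(tmin) separately. Earlier crosslinking is unrecoverable. Evidence on the timing is sparse, so locate tmin for each batch and concentration.

With silk S(t) and blend B(t) zeroed at their starts, the remainder becomes B(t) − [S(t) + E(t)]. The blend's own loss is unknown, so treat the remainder as unresolved if adding D to the blend's plateau changes your interpretation.

Even a robust excess could mean either additional crosslinks or silk protecting the background. You can report nonadditive fluorescence, but claiming covalent bonding requires independent evidence.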